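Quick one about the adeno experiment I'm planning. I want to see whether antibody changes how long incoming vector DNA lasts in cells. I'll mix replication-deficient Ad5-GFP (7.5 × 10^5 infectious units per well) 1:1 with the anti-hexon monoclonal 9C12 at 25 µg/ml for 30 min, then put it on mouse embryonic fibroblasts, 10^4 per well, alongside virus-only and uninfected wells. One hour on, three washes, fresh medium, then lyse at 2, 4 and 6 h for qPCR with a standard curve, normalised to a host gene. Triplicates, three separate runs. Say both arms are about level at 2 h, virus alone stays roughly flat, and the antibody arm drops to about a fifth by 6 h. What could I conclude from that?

Let's follow the virus through each step and ask what else could move that ratio. The antibody could aggregate particles or hinder attachment, so we might simply be delivering less DNA. To explain the result, though, delivery would need to fall about fivefold, and we would already see that at 2 h. The arms start level and separate after the inoculum has gone, so unequal delivery doesn't fit.

Next come the plastic, washes and fresh medium. Washing can leave virus on cell surfaces or the well, and qPCR counts that too. Could coated particles sit outside and then drift off? About four fifths of the 2 h signal would have to be external, survive three washes and another hour, and then detach only in the antibody arm. That is unlikely, because bound Ad5 generally enters within tens of minutes, and 9C12 binds hexon, leaves fibre and penton available, and neutralises mainly after entry.

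Finally, we have lysis and normalisation. A denaturing or proteinase extraction removes both capsid and antibody, and any interference with recovery should also show at 2 h. The host gene could rise through cell division, but nowhere near fivefold in four hours. The vector shouldn't replicate in this window, and the flat virus-only arm shows that routine handling isn't losing genomes.

So we could conclude that 9C12 accelerates the loss of incoming, cell-associated vector DNA, with about 80% of the amplifiable target gone between 2 and 6 h, most plausibly through intracellular degradation. That fits TRIM21 and the proteasome dismantling the coated capsid and exposing its DNA to nucleases, although this experiment doesn't identify the pathway. To make that further claim, we would test whether the loss disappears in TRIM21-knockout fibroblasts.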